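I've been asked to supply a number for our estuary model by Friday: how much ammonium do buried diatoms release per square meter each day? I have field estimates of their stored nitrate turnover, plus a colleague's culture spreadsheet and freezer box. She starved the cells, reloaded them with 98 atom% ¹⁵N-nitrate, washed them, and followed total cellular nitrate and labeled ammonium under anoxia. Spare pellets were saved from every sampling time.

The usual shortcut is to multiply field turnover by labeled ammonium over total nitrate lost, but that misses ammonium from unlabeled nitrate that survived starvation. With a half-labeled store, I'd give the model half the true flux.

So I'll first measure f, the ratio of ¹⁵N-nitrate to total nitrate, in three time-zero pellets per batch, and check its stability in later ones. My yield is then excess ¹⁵N-ammonium gained / (f × stored nitrate lost). I'll multiply field turnover by that yield, carrying the uncertainty in f into the flux.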